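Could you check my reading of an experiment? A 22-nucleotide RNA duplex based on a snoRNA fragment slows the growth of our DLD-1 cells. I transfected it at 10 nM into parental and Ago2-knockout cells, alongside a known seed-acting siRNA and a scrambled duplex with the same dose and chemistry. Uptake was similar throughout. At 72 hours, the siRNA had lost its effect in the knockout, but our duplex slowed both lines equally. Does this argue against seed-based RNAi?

Calling this inconclusive would discard a valid result. Ago2 knockouts can mislead when a vector-expressed RNA is judged against a transfected control, because expressed shRNAs can stay active where siRNAs fail. Your duplex and control were transfected identically, so that mismatch is absent.

Go ahead and report evidence against seed-based RNAi under these conditions, showing each effect relative to the scrambled duplex within its genotype. Ago2 dependence varies between labs' reports, so check that the control fails in each replicate, then investigate other causes of the slow growth.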